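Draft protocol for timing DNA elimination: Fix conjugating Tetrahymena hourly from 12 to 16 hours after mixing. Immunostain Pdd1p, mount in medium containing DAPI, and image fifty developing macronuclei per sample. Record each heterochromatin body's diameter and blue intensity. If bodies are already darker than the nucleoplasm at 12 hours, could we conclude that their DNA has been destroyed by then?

Comments: This equates a weak signal with the disappearance of its target. Material that remains but labels badly gives the same picture, so a loss can be dated before it happens. Scoring dark bodies as finished would put DNA destruction too early.

Although DAPI-dim, these bodies stain intensely with an anti-DNA antibody and are probably rich in DNA. With the cause unknown, changing dyes is no assured cure. Revise as follows:

1. Co-stain with anti-Pdd1p and a sequence-independent antibody to double-stranded DNA from another host.
2. Include a DNase-treated slide and one without anti-DNA antibody. Both should lack the antibody signal.
3. Outline bodies using Pdd1p, and report background-subtracted body-to-nucleoplasm ratios for the antibody and DAPI.
4. At each time, perform FISH for an eliminated repeat, followed by Pdd1p staining. Score overlap as "DNA still present", without inferring whether it has been excised.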